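Dear student,

How much of a defect belongs to the thing you meant to break? Immunologists deplete Sec22b to block a delivery route used in antigen presentation. Yet endosomes carrying IRAP, an enzyme that also supports presentation, can nearly vanish too, possibly through misrouting. The route may get undue credit.

Likewise, a mutation that stops the viral protein Rev from binding itself also disrupts its localization to the nucleus, where it collects RNA for export. Self-association then seems more necessary than it is. Each intervention causes two injuries, and only one is counted.

Now to your project.

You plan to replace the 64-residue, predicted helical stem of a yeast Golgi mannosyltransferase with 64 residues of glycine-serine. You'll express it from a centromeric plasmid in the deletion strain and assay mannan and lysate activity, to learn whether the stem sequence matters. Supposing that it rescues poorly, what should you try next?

Your swap could inflict a second injury too. Along with sequence, it changes shape, since helices span about 1.5 Å per residue and extended chains 3.5 Å. Shape is your counterpart to the missing endosomes or misplaced Rev, and could make the sequence seem indispensable.

Keeping 64 residues hasn't kept the length. Linkers can be overlong as well as cramped, and roughly halving one can recover activity. For your yeast enzyme that is only a suspicion, so compare 4, 35 and 64 residues with wild type, normalizing activity to abundance. If none rescues fully, try lengths around the best. Base your verdict on the strongest replacement.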